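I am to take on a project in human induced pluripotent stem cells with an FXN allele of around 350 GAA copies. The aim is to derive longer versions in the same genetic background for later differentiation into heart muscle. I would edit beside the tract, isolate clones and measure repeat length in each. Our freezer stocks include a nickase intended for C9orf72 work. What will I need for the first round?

I should start with wild-type Cas9 and one adjacent guide, in a small pilot. The nickase is tempting because it spares flanks, but in mouse embryonic stem cells it produces no detectable expansion of a 400-copy FXN tract. There, one double-strand break adds about 100–240 copies in a few percent of clones, and roughly nine in ten keep their length.

That yield belongs to mouse cells, and even there labs disagree. I have another species and a different starting length, so I must measure my own rate before promising any lines.

I will aim the cut 13 bp downstream and deliver it under conditions suited to our human cells. I need about 96 clones apiece from mock, wild-type and D10A treatments, with the enzymes sharing a guide. I will amplify across the repeat beside parental DNA, never counting a missing band as a gain. Longer products will go for long-read sequencing, including the flanks, where cutting may leave indels.

Rare gains are easy to miss, so I will budget for 300 cut clones and book differentiations once I have a verified longer allele.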